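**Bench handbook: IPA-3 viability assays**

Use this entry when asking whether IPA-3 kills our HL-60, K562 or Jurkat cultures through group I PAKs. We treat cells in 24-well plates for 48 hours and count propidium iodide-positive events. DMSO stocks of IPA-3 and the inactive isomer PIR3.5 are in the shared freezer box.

1. Fix seeding density, because sparse cells can accumulate more IPA-3.
2. Pilot vehicle and both compounds (5, 10 and 20 μM, 48 hours) in every line, because tolerance does not transfer. Expect 20 μM PIR3.5 to kill most HL-60 cells, far more than IPA-3.
3. Report substantial PIR3.5 toxicity without subtracting it. It cannot reveal IPA-3's mechanism, so use an unrelated PAK inhibitor and genetic depletion.
4. Measure unstained cells by cytometry at one hour (405 nm excitation, 450 nm emission), because equal doses give unequal exposures. Compare (treated − untreated mean fluorescence) / cell diameter³.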